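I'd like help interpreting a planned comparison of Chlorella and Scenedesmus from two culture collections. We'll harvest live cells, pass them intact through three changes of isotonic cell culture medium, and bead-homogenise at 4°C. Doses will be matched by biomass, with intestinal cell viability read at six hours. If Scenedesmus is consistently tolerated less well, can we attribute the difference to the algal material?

Materials from separate sources can differ through what accompanies them, so it's sensible to ask what else reaches your wells. Kit-purified plasmid DNA, for example, can slow mouse tumours without carrying a therapeutic gene, probably through a contaminant from its preparation. With algal powders, washable material, possibly dried-on growth salts, can similarly inflate toxicity and create a false species difference.

For that to happen, the residue must still be there when the cells are broken. Yours never dry in their growth liquid, and three changes of medium leave it behind before homogenisation.

So yes, a reproducible gap would reflect the algal material under your growth conditions. Homogenise as planned, run both dilution series together using independently grown cultures, and report the highest tolerated concentration of each for a six-hour exposure.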